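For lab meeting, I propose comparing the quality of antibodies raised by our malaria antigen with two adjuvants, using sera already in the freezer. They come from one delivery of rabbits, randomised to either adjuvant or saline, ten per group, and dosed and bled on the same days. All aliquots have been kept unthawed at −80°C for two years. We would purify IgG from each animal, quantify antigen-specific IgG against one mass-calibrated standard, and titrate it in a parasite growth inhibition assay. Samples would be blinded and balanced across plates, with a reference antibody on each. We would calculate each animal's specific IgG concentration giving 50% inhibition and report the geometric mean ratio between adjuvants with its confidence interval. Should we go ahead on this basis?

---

I want to know whether a given amount of specific antibody inhibits parasites better after one adjuvant than after the other. My first worry is that a stronger adjuvant could look better simply by raising more antibody. But the endpoint is expressed per unit of specific IgG, and each animal gets a full titration, so quantity is already separated from potency.

Could the denominator mislead me? Binding assays respond somewhat to avidity, so mass read against a standard is really a standard-equivalent mass. More avid antibody might read as more abundant, which would tend to shrink a real potency advantage. That is a limit on the meaning of the units, but nothing here suggests it is severe, and a common standard puts both groups on the same scale.

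Next I wonder about inhibition unrelated to the antigen. A weak responder needs more total IgG to reach the same specific concentration, so background could flatter it. Purification removes complement and most other serum effects, though, and the saline animals will show whether ordinary IgG inhibits at those loads. Some animals might never reach 50%, but I have no reason to expect that, and the curves would make it obvious.

The age of the sera does not hold up as an objection either. IgG is generally stable for years at −80°C, these aliquots have never been thawed, and both groups share that history. One delivery, randomisation and identical bleed days rule out systematic differences in source or in time allowed for maturation. Blinding, plate balance and the reference antibody deal with variation in the parasite assay.

That leaves precision. Ten rabbits per group could miss a modest difference, but the animal is correctly the unit of analysis, a geometric mean ratio suits these concentrations, and the interval will show what remains possible. The sera already exist, so finding out costs little.

I am confident that this is a fair comparison of functional potency at that bleed. We should go ahead as proposed.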